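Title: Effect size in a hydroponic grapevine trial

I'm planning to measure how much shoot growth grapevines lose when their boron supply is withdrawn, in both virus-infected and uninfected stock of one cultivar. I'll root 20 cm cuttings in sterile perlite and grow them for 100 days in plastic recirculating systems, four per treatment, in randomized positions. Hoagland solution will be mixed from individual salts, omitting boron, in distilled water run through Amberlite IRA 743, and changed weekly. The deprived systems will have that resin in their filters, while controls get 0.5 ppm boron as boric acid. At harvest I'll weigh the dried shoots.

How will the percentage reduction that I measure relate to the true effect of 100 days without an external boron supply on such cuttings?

The measured reduction will match the true effect if the deprived vines receive essentially no outside boron, the controls have enough, and nothing else that affects growth differs between them.

Stray boron is the main thing to consider, because plants need so little and any contamination would shrink the difference. Your design deals with the usual sources. Plastic avoids leaching from borosilicate glass, the water is both distilled and resin-treated, and the solution is mixed without boron. Traces could still come from the salts or perlite, but the solution is replaced weekly and continually passes over a boron-selective resin. What reaches the roots should be far too little to sustain normal growth. The controls' 0.5 ppm is the standard Hoagland level and is adequate without being toxic.

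Only the deprived systems contain resin, but it would have to remove enough of another nutrient to limit growth before that mattered. Its selectivity and the weekly replenishment make this unlikely.

The cuttings will bring some boron in their wood and buds, which will support early growth and delay symptoms. That does not bias your estimate, because you are asking what happens to such cuttings when the external supply is absent, and drawing on reserves is part of that response. Randomized positions guard against systematic differences in light and temperature.

Calculate the reduction as 100 × (1 − deprived mean dry weight / control mean dry weight), separately for infected and uninfected stock, with the four systems per treatment as the replicates for the confidence interval. That percentage should be a fair, essentially unbiased estimate of the true effect of 100 days without external boron, differing from it mainly by ordinary sampling error.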